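When unlike things are measured under one fixed condition, the result partly records how well that condition suits each of them.

In mapping accessible DNA, an enzyme tags exposed stretches inside nuclei. The customary 37 °C suits unfixed nuclei, whereas formaldehyde-fixed nuclei give better promoter signal at 55 °C, possibly because crosslinks protect them from heat. Comparing them only at 37 °C exaggerates the cost of fixation.

In maize breeding, kernels are screened for resistance to aflatoxin contamination at 31 °C. A line that excels there may be no better than a susceptible one at 35 °C, probably because its defences falter. In both fields, the gap depends on where it is measured.

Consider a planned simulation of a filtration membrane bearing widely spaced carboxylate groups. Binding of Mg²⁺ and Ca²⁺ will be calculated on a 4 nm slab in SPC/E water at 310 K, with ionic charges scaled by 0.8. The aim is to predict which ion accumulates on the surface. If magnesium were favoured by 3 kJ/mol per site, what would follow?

The ions are the unlike pair, and the scaling factor takes the place of temperature. With acetate, 0.8 is adequate for Mg²⁺ but underbinds Ca²⁺, probably because calcium holds on to more charge near oxygen. The resulting false preference is about as large as the one supposed. Whether it carries over to a membrane needs checking, but the surface could be credited with selectivity that it lacks.

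Temperature is a real condition, whereas a scaling factor is an approximation, so the remedy here is to calibrate each ion against experiment. Begin with acetate, using 0.80 for Mg²⁺ and 0.85 for Ca²⁺, scaling the partner accordingly and maintaining neutrality. Check the values on a small molecule with measured affinities that resembles the membrane's sites. Then repeat the slab calculation, attributing a preference to the membrane only if it clearly exceeds those small-molecule baselines.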